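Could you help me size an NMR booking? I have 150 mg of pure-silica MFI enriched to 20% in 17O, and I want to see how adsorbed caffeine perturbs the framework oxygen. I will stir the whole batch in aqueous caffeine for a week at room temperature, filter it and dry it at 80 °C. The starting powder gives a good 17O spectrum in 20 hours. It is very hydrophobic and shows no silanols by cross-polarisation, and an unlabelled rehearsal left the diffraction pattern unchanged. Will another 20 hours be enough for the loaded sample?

Plan on about two days, and hold most of the batch back, because the loading step will wash out part of your label. Small amounts of water enter even hydrophobic frameworks, where Si–O–Si bonds break and re-form with oxygen from the liquid. The structure can look the same afterwards, so your rehearsal could not have revealed this.

1. Estimate the loss. For MFI stirred for a week, a rough guide to the exchanged fraction, f, is one third. Ordinary water leaves about 1 − f of the signal per milligram, so your 20% would become about 13%.

2. Convert that into time. Equal signal-to-noise takes 1/(1 − f)² times as many scans. With f = 0.35, that is 2.4 times, or about 48 hours.

3. Avoid the loss if you can. Develop the loading on unlabelled MFI, and see whether a water-free route answers your question. Shorter contact may help, but exchange begins within hours and is not linear in time.

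4. If water is essential, treat one small portion with the intended solution, duration, stirring and drying. This matters because the guide rests on few preparations and is inferred from label uptake.

5. Record short-flip-angle 17O MAS spectra of the dried portion and of a standard of known enrichment that has stayed dry. Normalise by zeolite mass, excluding the caffeine, and allow several percentage points of uncertainty.

6. Calculate f = (x − x0)/(xw − x0). Here x0 is 0.20, x is the new enrichment, and xw is about 0.0004 for ordinary water in excess. Use this f to finalise the booking.

7. Confirm the Si–O–Si signal by triple-quantum MAS, and check damage separately by 29Si NMR and diffraction.

When you interpret the loaded spectrum, do not attribute an overall drop in intensity to caffeine, since water alone can cause it.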